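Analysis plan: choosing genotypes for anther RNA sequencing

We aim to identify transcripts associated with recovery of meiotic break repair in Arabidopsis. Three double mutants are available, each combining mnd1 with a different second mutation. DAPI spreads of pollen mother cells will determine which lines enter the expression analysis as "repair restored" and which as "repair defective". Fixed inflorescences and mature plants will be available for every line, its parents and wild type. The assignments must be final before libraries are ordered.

Group assignment will rest on cells whose sister chromatids have separated. In male meiosis of Arabidopsis mnd1 dmc1, a large minority of cells show ten apparently intact univalents at metaphase I to anaphase I, but almost every cell is fragmented in the second division. Grouping by first-division appearance could therefore put a repair-defective line in the restored group and mislabel the whole expression contrast. Counting more first-division cells would not correct this.

1. Prepare spreads from each double mutant, both of its single mutants and wild type.

2. Record fragments and links at metaphase I to anaphase I. Assign a line to the defective group immediately if its damage is as severe as that of mnd1.

3. For every line that looks improved, find anaphase II cells. Metaphase II will not substitute, because sisters are still joined.

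4. Score those cells for fragments and chromatid links. Do not count unequal numbers of whole chromosomes as breakage, since univalents segregate randomly.

5. For each plant, divide the number of fragmented cells by the number scored, separately for each stage. Whether other combinations share the gap seen in mnd1 dmc1 is not established, so compare the two fractions within individuals. A clear rise at anaphase II means that the first division overstates rescue in that line.

6. Compare seed set with both single mutants, as supporting evidence only. Random segregation lowers fertility even without breakage, as it does in dmc1.

7. Before interpreting clean anaphase II cells as repair, confirm that the line forms breaks.

Lines that improve in meiosis I but remain fragmented in nearly all second-division cells will be described as having a milder meiosis I phenotype and sequenced as "repair defective". We will reserve "repair restored" for lines that form breaks and are free of fragments and links after sister separation.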